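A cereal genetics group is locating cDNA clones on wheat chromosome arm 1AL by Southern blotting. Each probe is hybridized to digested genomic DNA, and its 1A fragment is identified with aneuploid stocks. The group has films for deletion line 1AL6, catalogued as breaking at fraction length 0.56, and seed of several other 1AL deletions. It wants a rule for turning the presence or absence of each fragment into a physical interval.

A probe detects its target anywhere in the genome, whereas a cytological breakpoint describes only the shortened chromosome. The scoring rule follows from that difference.

Let a marker lie at position x, and let a line break at b. A fragment appears if x < b, or if the target lies beyond b but survives elsewhere. Presence therefore proves a proximal position only when the second route is closed. Repeat blots and aneuploid controls cannot test this, and one distal probe may miss the surviving piece.

If the second route is closed, a line retaining less of the arm must lack everything missing from a line retaining more. Thus 1AL6 (0.56) should lack everything missing from 1AL3 (0.61). In fact it retains some of those markers, so a fragment in 1AL6 may come from the distal bin. This leads to the following procedure.

1. Confirm the arm, then score every probe on several independent deletions, including 1AL1 (0.17) and 1AL3. Treat 1AL6 as supplementary.
2. Order the lines by breakpoint and check that losses are nested, including several known distal probes spread along the arm.
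3. If a line reproducibly breaks the order for several probes, stop using its breakpoint and check its records for other aberrations.
4. Assign from the consistent lines. Presence in both 1AL1 and 1AL3 means centromere–0.17, presence in 1AL3 alone means 0.17–0.61, and absence from both means 0.61–1.00.
5. Compare with linkage or syntenic order, expecting broad agreement.

Until the new blots are ready, absence from 1AL6 supports a distal position, although the missing markers should not be treated as a contiguous sub-bin. Record presence as "1AL, bin unresolved", and keep those clones as distal candidates.

The evidence on 1AL6 is limited. Translocation is an unconfirmed explanation, and the error rate and behavior of other seed lots are unknown. Step 2 tests your own stock.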